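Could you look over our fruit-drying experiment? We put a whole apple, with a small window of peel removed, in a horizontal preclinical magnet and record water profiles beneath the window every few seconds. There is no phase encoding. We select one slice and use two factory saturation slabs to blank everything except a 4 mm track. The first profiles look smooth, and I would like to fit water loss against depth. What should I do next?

Each profile sums all surviving signal across the slice, and soft-edged slabs can leave a track far wider than their gap. Before fitting, image the track with phase encoding at unchanged timing. Start at or just above +4 mm, then close the gap, measuring width and central brightness. Some instruments need overlapping slabs and others do not, so overlap only while enough central signal remains. Narrowing dims the track itself. If it fades before fitting beneath your window, program thin, sharp inner bands backed by thick outer ones, and measure again.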